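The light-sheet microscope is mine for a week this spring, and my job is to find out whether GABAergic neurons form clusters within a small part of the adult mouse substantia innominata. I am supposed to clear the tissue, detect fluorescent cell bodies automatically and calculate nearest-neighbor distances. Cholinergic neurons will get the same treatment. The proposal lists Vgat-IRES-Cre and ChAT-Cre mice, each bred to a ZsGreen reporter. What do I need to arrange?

A Vgat-IRES-Cre cross can light up most cholinergic neurons too, so my clusters could be cholinergic ones. The evidence covers only ZsGreen in two basal forebrain areas, but that includes my preparation. Adult virus largely spares those cells. For ChAT-Cre, breeding is usually about as specific as injecting.

Findings vary among labs, so I'll stain matching sections for ChAT, expecting little overlap with Vgat virus. About nine in ten ChAT-cross cells should stain, or I'll change method and restain. I'll keep that cross and order Cre-dependent AAV for adult Vgat mice without the reporter.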